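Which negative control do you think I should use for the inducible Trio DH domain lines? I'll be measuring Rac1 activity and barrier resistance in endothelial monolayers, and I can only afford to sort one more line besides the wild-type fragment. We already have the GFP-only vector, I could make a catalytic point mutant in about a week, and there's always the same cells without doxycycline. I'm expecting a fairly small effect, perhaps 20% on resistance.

Sort the GFP-only line, using the same GFP gate. It controls for doxycycline and expression burden, either of which could matter with a 20% effect. The point mutant is a riskier baseline. Myosin II binds and inhibits Dbl-family exchange factors through their DH domains, so even a dead fragment may free endogenous ones and raise Cdc42 or possibly Rac1 activity, hiding an effect shared with wild type. This may not hold for Trio in endothelium, so check it.

Run both lines with and without doxycycline, which needs no extra sorting. Normalise each well to its own resistance plateau before induction, then compare the induced change between lines, using triplicate wells in about five independent experiments.

Before attributing an effect to catalysis, test a published inactivating mutation in the Rac-specific first DH domain in unsorted cells. Compare Rac1-GTP and Cdc42-GTP with wild type and GFP alone at matched expression. A similar rise with both fragments suggests a noncatalytic effect, while a fall with the mutant suggests it is mildly dominant negative.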